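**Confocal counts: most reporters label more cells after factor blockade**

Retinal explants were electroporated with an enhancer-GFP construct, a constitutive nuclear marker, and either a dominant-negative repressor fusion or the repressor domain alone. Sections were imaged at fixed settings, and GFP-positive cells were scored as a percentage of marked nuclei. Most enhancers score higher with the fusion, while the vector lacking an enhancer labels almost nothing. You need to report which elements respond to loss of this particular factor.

**Likely cause:** The fusion may be raising enhancer activity broadly. Repressor-only explants do not cancel this effect, and an empty vector can stay blank despite it.

**Remedy:**

1. Clone at least one enhancer from an unrelated retinal cell type into your backbone. Confirm that it labels countable cells at harvest. Reject it if the factor specifically controls it or its cell type.
2. Run references, candidates, and known induced and repressed reporters with each effector, using about four explants per group in two independent experiments.
3. Divide each reporter's mean percentage with the fusion by its repressor-only mean to obtain F.
4. Accept a significantly increased candidate only if F(candidate) / F(reference) clearly exceeds 1 both times. Record reference-sized increases as indistinguishable from background, whatever the p-value.

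**Checks:** The known reporters should move in opposite directions. Sparse baseline counts destabilize ratios, and high baselines cap them.

**Limits:** A general rise of 2- to 4-fold is plausible but thinly documented, so let your own reference set the bar. Weak real responses may remain hidden.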